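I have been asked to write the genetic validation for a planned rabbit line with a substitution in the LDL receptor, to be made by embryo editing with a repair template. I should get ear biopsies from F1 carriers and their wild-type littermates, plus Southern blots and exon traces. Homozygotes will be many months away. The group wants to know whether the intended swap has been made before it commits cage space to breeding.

What could those data actually tell me? Correct fragments would show that the DNA near the edit is arranged properly. A mixed peak would show that both versions are somewhere in the rabbit. Neither says that the edited chromosome has lost its normal version. Mouse knock-ins made in ES cells can pass both checks with a normal copy sitting in a large tandem duplication. I have no rate for edited rabbits, but one more PCR is cheap beside months of breeding.

The simplest proof would be to sequence a known homozygote, or a carrier over a null that cannot amplify, with primers that accept both versions. Seeing only mutant sequence would finish the job. I will have neither animal, so I need to count.

First, I will use the F1 carriers that will actually establish the colony, since the founder alone cannot speak for them. Second, I will set up digital PCR for the mutated exon, detecting both versions, with a reference on another autosome. Third, I will run wild-type littermates alongside and calculate 2 × (carrier target/reference) ÷ (littermate target/reference).

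A clean swap gives two copies, split equally between normal and mutant. A retained copy gives three, two of them normal. I can cross-check on equally loaded blots, where the normal band should be half as strong as wild type after a clean swap and just as strong if a copy remains.

Skipping this could mislead us badly. Homozygotes with an extra copy would keep the normal band, and we might call them heterozygotes and declare the mutation lethal.

Any odd count gets repeated on fresh DNA. Keeping such an allele would mean mapping it, identifying its products and looking for other duplicated genes, which is more than this project needs. So I will approve breeding at two copies, and ask for another founder's offspring at a confirmed three.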